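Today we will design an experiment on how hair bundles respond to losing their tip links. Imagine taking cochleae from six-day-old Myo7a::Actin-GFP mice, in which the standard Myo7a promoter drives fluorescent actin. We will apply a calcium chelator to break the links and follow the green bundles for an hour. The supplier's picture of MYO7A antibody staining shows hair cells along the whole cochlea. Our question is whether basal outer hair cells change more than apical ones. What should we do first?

First find out which cells you can see. In these pups, inner hair cells express clearly, but outer hair cells are weak at the apex, occasionally positive in the middle turn and essentially dark at the base. Half of our comparison would be missing. The supplier's picture cannot warn you, because an antibody detects the animal's own protein and says nothing about the transgene.

So take a few day-six cochleae, counterstain for the hair cell marker MYO6, and image them with fixed settings. In each turn, divide the number of green outer hair cells by the number stained for MYO6. Do the same, separately, for inner hair cells.

If both types are dim, troubleshoot the construct and detection. Bright inner cells beside dark outer cells call for another driver. I would first try fluorescent actin behind the ubiquitous CAG promoter and a loxP-flanked stop cassette, switched on by Atoh1-Cre. That combination has yet to prove itself better, so repeat the counts and check onset, expression in other cells and hearing. We start the chelator experiment only with a line that lights both ends of the cochlea.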